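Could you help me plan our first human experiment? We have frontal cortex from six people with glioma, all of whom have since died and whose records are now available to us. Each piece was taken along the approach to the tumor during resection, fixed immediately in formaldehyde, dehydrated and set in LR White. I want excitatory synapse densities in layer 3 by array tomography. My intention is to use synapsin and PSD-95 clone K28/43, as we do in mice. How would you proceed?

I would keep your mouse panel. With human blocks, my first question is whether the tissue was collected after death, because K28/43 can lose virtually all synaptic labeling in embedded autopsy cortex. In that case I would test related clones, beginning with K28/77. Although your patients have since died, their samples were removed and fixed during surgery. Your processing also includes no osmium, the other known source of trouble for this clone. K28/43 is a good choice for these blocks.

Here is the order I would work in.

First, locate layer 3 in each block and choose areas free of obvious tumor or handling damage. Cut ribbons of serial 70 nm sections, keeping some spare.

Second, run a short dilution series around your mouse concentration on ribbons from several patients. Pick the dilution that gives distinct puncta with little nuclear background, and hold it constant for all six.

Third, include synapsin and an independent PSD-95 antibody in that pilot. Most true puncta will carry over into a neighboring section, show up with both PSD-95 antibodies and have a presynaptic partner. They should not collect at inhibitory synapses.

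Fourth, identify lipofuscin by its fluorescence across channels and remove it from the analysis. Adult human cortex usually contains much more than you will have seen in young mice.

Fifth, image and align the full series, count the PSD-95 puncta that adjoin synapsin, and divide by the tissue volume. That volume is the analyzed area multiplied by the number of sections and by 0.07 micrometers. Report a value for each patient.

Finally, if you want to interpret a low density as synapse loss, repeat it with another clone on the spare ribbons, as you would in any project. You can begin cutting now.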